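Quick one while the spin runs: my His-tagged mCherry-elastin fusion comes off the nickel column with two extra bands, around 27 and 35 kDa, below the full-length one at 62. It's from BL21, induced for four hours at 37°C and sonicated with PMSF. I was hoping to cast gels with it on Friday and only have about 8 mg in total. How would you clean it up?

I'd use inverse transition cycling, assuming your elastin is an ELP. The bands sum to 62, suggesting cleavage near the junction. First, though, run an unboiled sample, because boiling splits mCherry at its chromophore. If they vanish, skip the cleanup.

Otherwise, test about 0.5 mg. Add NaCl to 1 to 2 M, warm to 37°C until cloudy, and spin warm at 16,000 g for ten minutes. Redissolve the pink pellet in cold buffer, spin cold and keep the supernatant. Save every fraction, check by gel, then scale up.

Free mCherry stays soluble, but free elastin may pellet too. If it does, use Superdex 200, or cold nickel if the tag is on the mCherry end. Keep 1 mM EDTA in everything except nickel steps, since PMSF misses metalloproteases.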